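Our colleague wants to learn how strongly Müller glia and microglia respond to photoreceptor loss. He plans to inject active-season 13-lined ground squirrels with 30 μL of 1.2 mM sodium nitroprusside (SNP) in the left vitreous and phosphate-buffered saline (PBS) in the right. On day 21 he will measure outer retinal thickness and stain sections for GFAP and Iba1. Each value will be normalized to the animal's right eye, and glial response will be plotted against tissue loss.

Both axes of this plot depend on a healthy right retina, and he should expect damage in about half of them. It appears among animals whose treated eyes respond, and varies from slight to equally severe. Normalizing would understate photoreceptor loss and could cancel any glial reaction shared by the two eyes. PBS injection is not enough to explain the damage. An effect of SNP on the far eye is the probable cause, although its route is uncertain.

The essential revision is to obtain optical coherence tomography scans before injection and measure every eye against its own. Right eyes then become outcomes, for staining as well as thickness. He should verify that he can find the same locations again and distinguish fresh disruption from unchanged layers.

Next, he should pilot this dose with half the right eyes left uninjected and half receiving 30 μL of PBS from a syringe reserved for it. Both eyes need imaging at baseline and on days 1 and 14.

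He should also randomize separate squirrels to vehicle alone and process their sections alongside the rest. Staining offers no preinjection measurement, so these animals supply the glial reference without SNP exposure.

On day 21, after the early distortion has subsided, he should quantify outer retinal thinning and lesion extent at several registered locations and take sections from matching regions. One location could miss the patchy loss.

Provided left eyes degenerate in both pilot groups, the right eyes settle the design. If uninjected ones are damaged, separate controls remain necessary. If only those given PBS are damaged, he should suspect the second injection and keep separate controls while validating uninjected eyes. If neither kind is damaged, he may use them provisionally, still checking against baseline, because a small pilot could include only spared animals by chance.

He should proceed with the pilot, and plan to plot staining relative to vehicle-only animals against each eye's own loss.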